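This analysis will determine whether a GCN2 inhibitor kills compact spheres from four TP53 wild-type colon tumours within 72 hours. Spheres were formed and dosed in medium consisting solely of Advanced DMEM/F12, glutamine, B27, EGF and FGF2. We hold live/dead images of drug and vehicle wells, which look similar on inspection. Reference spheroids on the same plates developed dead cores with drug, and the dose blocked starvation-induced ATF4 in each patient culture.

A quick verdict of resistance would misclassify sensitive spheres if Y-27632 were suppressing their core death. This medium contains none, so no washout comparison is needed. Compact spheres need no added starvation, the apparent TP53 requirement is met, and ATF4 blockade establishes drug activity. Glutamine restriction, where inhibition may kill or protect, would settle nothing.

We will compare drug with vehicle as usual, scoring core and rim dead-cell signal as integrated density − (object area × mean background). Because labs' findings vary, we will verify the reference response, then report unchanged cultures as non-responsive under these conditions.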